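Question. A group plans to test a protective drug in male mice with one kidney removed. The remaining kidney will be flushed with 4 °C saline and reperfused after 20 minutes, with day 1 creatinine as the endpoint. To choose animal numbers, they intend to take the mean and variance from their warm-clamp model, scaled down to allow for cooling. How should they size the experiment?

Model answer. The scaling assumes that a procedure can only protect, although it also substitutes an artificial fluid for a natural one. Oxygen-starved cells may suffer more from that exchange than they gain from chilling. Here saline displaces blood, so injury could exceed the estimate, leaving the variance wrong and too few spare animals.

In rats, cold saline can cause worse and longer injury than 30 minutes of warm clamping, probably through cell swelling, while preservation solution at 4 °C is less harmful than saline. Labs differ, and in mice this is only a suspicion. The group should pilot clamping alone, cold saline and cold preservation solution at matched times, testing two-sided. Using the chosen procedure's standard deviation, s, and the drug effect sought, d, they need about 16(s/d)² + 1 mice per group for 80% power at α = 0.05, plus losses.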